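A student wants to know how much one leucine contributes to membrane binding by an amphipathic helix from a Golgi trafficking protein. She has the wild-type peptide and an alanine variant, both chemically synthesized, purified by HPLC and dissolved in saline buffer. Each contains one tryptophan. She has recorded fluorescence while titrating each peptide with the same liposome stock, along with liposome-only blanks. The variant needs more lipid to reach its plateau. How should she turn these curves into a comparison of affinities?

Start with how the signal arises. Each peptide is either free or membrane-bound, and the two states fluoresce differently. If a fraction f is bound, the signal is F = F₀ + (F₁ − F₀)f, where F₀ and F₁ belong to the free and bound states.

This assumes that the peptide starts with an empty binding face. For proteins purified from bacteria, that can fail, because host lipid may persist through purification and load wild type and mutant unequally. Each construct then needs a direct lipid assay. These peptides, however, came from chemical synthesis and first encountered lipid in the cuvette. They have no host lipid to carry, so the ordinary derivation applies.

At low surface coverage, the ratio of bound to free peptide is proportional to the accessible lipid concentration L. Writing that ratio as L/K gives f/(1 − f) = L/K, and hence f = L/(K + L). The constant K is the lipid concentration at which half the peptide is bound.

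The analysis follows from this.

1. Subtract the matching liposome blank from each reading, and correct for dilution and any signal loss from scattering.

2. Calculate L the same way for both peptides. For large unilamellar vesicles that the peptide does not cross, use about half the total lipid.

3. Fit F = F₀ + (F₁ − F₀)L/(K + L) to each titration.

4. Inspect the residuals and repeat at a lower peptide concentration. An unchanged K supports the assumption of low coverage.

5. Estimate uncertainty from independent titrations, and report the ratio K(variant)/K(wild type).

6. Convert the ratio using ΔΔG = RT ln[K(variant)/K(wild type)], where RT is about 2.48 kJ/mol at 25 °C.

A positive value is the binding energy lost through the substitution for this liposome composition. The student can read the shifted curve as weaker binding.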